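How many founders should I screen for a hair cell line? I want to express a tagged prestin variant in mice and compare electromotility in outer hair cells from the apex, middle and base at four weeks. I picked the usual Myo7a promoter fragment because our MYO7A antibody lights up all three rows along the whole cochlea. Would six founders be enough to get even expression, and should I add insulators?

Change the promoter before you make any founders. For recordings at four weeks, one option is CAG followed by a floxed stop cassette, your variant and polyA, crossed to a prestin Cre driver. Its postnatal onset matters mainly for neonatal experiments.

Your antibody recognizes several MYO7A isoforms, while the fragment around the first exon reproduces just the canonical isoform's distribution. Expect plenty of expression in inner hair cells, a little in apical outer hair cells, scattered positives in the middle and practically nothing at the base. The protein you see there probably comes from a downstream start site, although that is an inference.

This gradient would be built into your comparison of turns. Because it belongs to the native isoform and persists at a month of age, insulators and additional founders are unlikely to help.

Check the new line at four weeks. Image every turn with the same settings, count tagged inner and outer hair cells separately, and divide tag intensity by MYO6 staining, which stays steady along the cochlea.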